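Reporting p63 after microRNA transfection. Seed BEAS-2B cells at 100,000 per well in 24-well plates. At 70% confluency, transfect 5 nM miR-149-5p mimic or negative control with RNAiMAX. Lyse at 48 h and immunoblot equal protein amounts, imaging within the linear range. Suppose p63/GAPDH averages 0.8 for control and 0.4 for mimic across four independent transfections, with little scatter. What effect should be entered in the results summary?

If this halving later proved misleading, where would I look? My first suspect would be toxicity specific to the mimic. The negative control accounts for lipid and duplex exposure, but not for harm caused by this sequence, and equal protein loading would conceal a thinner monolayer. However, simply losing cells doesn't halve p63 relative to GAPDH. The mimic would have to remove p63-rich cells selectively or stress the survivors enough to degrade much of their p63. That would probably mean conspicuous detachment or a lower protein yield. At a modest 5 nM for 48 h, with nothing here suggesting such damage, I think it unlikely.

I would next suspect the denominator, since a microRNA can alter a housekeeping protein. But GAPDH would have to double as a share of total protein to produce the whole result. That is a large change for an already abundant, stable protein, and it would be obvious on equally loaded lanes imaged in the linear range.

Finally, I wonder about density, because cells transfected at 70% will probably be confluent at harvest, and p63 can vary with epithelial state. Both groups start alike and share the same medium and timing, though, so crowding alone shouldn't separate them. A twofold difference by this route would need a marked growth effect, for which I have no evidence.

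None of these gives me reason to discount the measurement. I would enter that miR-149-5p mimic at 5 nM reduced GAPDH-normalised p63 protein by about 50% relative to negative control in BEAS-2B cells at 48 h (0.4 versus 0.8, a fold change of 0.5, four independent transfections). That describes the effect of the mimic on protein abundance, without claiming direct binding to the p63 transcript.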